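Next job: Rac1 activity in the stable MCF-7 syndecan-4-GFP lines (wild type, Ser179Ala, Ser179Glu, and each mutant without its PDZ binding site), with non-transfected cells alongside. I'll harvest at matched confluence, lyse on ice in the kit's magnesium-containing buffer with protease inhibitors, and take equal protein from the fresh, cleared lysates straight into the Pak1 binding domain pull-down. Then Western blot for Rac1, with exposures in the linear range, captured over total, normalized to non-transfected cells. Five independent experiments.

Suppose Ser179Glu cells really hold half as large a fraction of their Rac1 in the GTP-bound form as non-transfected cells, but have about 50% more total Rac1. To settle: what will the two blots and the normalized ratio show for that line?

I picture myself as a GTP-bound Rac1 molecule in a Ser179Glu cell. Until harvest, exchange factors and GAPs keep switching me on and off, and matched confluence gives me surroundings comparable to those in the control dish. Then cold detergent arrives. Magnesium holds my nucleotide in place, but I can still hydrolyse it while the lysate clears. Could I switch off before meeting the bait? Some of my neighbours will, but cold and dilution slow the loss, the wait is only minutes, and Pak1 binding then protects me. A loss shared by all the lines cancels on normalization. To erase or double a twofold difference, survival would itself have to differ twofold between lysates, which is unlikely with this handling.

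Now I reach the beads. Might I be captured less efficiently here, or be joined by GDP-bound Rac1? The bait is normally in large excess, the buffer and protein input are the same, and my lysate contains less active Rac1 than the control, so I face no extra competition. Pak1 strongly prefers my GTP-bound form. Background sticking could nudge the ratio upward, but it would need to be a sizeable share of the specific signal to matter, and washed beads should retain little.

So I expect to be counted in proportion to my abundance in the cell. Relative to non-transfected cells, the Ser179Glu total Rac1 band will be about 1.5 times as strong, and the pull-down band about 0.75 times as strong (0.5 × 1.5). The normalized ratio will be 0.75/1.5, or about 0.5, correctly reporting the halved active fraction even though the captured band is only 25% fainter.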